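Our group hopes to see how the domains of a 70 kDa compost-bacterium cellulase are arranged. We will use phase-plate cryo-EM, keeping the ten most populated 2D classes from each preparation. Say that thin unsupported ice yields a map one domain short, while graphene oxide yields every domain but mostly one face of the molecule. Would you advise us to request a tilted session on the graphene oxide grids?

The detail that catches my eye is your cutoff of ten classes. Any whole molecules scattered across many orientations would fall into small classes, and your rule would discard them. Human kinesin-binding protein has just such an intact minority in unsupported ice, with the views missing on graphene oxide. Whether your cellulase does is an open question, but looking costs no microscope time.

Retrieve all the unsupported particles from before that cutoff. Set aside the big classes that lack the domain, then classify the rest in 2D using more classes than before. Choose by sharpness and completeness, however low the count, with your graphene oxide averages alongside.

If the selected classes show new faces, refine them together with the intact graphene oxide particles. Look for better directional resolution with the domain still well defined, and collect more untilted thin-ice images if you simply need numbers.

Tilting weakens the signal but can benefit an enzyme of this size. Request a 30–35° trial if reclassification fails to provide the other views.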